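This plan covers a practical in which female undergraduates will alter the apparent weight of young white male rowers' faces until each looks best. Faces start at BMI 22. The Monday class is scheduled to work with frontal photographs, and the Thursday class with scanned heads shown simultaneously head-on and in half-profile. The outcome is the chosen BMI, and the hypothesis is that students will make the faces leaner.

Both classes will instead complete both displays in randomized blocks, since the original schedule would confound display with class. We expect little difference between classes, but settings roughly one and a half BMI units higher for the scans, enough to erase any slimming seen with photographs. The hypothesis will therefore be tested against 22 within each display before any pooling. Because the expected gap is provisional, we will also report the mean within-student difference with its confidence interval. We will claim a general preference for leanness only if both displays support it.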